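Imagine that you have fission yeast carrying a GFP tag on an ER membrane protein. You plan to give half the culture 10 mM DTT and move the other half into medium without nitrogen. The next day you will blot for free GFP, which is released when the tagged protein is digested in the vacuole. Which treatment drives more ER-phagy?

That blot cannot safely tell you, because the band needs both delivery and digestion. In fission yeast, DTT can yield less free GFP than starvation yet more autophagosomes carrying membrane. The evidence is a single comparison with strains and timing unmatched, but plan for it. Mark vacuoles with Cpy1-mCherry, then image and blot the same cultures at 12 and 24 hours. If DTT weakens cleavage while vacuolar GFP holds or rises, suspect impaired digestion. If both fall, report lower delivery. Make your first attempt at a ranking from the GFP that reaches the vacuole.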